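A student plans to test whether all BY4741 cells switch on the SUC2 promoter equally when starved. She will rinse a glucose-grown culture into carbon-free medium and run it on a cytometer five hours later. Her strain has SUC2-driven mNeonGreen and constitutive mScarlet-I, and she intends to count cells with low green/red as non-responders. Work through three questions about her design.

**1. What would a quick count get wrong?**
It could label responding cells as non-responders. This treatment makes even constitutive mNeonGreen dull and inconsistent, while mScarlet-I endures.

**2. Would exchanging the colours help?**
No. The unreliable green signal would become her denominator.

**3. What should she measure?**
She should use size, which tracks constitutive expression, as her reference. Others have done so, though without comparing accuracy with the ratio. She should drop the red reference, put mScarlet-I under SUC2, recheck it with a known stimulus, and divide each cell's red height by forward-scatter height.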